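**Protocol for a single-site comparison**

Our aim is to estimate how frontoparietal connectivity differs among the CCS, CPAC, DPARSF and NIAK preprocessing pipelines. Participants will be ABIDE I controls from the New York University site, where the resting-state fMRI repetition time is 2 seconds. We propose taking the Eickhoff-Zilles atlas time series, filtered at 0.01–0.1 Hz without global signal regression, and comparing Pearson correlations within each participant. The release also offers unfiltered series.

These inputs confound pipeline with filtering, because NIAK's "filtered" ABIDE I series are unfiltered duplicates, while the other three are band-passed. We will first subtract each pipeline's variants in several participants, taking a maximum absolute difference of zero as duplication, and inspect spectra for a sharp drop above 0.1 Hz. After confirming the fault across participants, we will switch all four pipelines to unfiltered series. This removes the confound but leaves NIAK's much weaker connectivity, which is still unexplained. We will report both comparisons and draw our conclusions from the unfiltered one.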